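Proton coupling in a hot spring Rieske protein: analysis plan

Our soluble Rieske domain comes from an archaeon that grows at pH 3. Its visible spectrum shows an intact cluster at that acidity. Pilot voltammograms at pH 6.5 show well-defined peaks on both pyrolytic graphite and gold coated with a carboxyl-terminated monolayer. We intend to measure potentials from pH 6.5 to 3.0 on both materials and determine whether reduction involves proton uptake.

Before fitting any proton dependence, we will determine a separate lower pH limit for graphite and for coated gold. An intact cluster in solution cannot set either limit, since a bound protein may be irreversibly inactivated even at its native pH. A structural change at the interface is the likely explanation, although direct evidence is sparse.

Reference measurements at pH 6.5 will be completed first. Each successive half-unit decrease will then get its own film, scanned before, during and after the excursion. We will calculate R = A(after)/A(before), where A is the background-corrected peak area at pH 6.5. Films exchanged equally often into pH 6.5 buffer will show how much handling alone lowers R.

Only conditions with distinct peaks and R within the control scatter will enter the fit. Traces left after a collapse will be excluded, and films that stay diminished will be replaced. Passing on gold will not qualify a pH on graphite. If neither surface reaches pH 3.0, we will report proton coupling over the narrower verified interval.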